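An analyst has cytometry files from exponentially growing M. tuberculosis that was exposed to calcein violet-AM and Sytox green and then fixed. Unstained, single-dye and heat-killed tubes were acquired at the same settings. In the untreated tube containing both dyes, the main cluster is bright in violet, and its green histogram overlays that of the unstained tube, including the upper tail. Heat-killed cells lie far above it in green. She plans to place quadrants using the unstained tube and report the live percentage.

Start with what each detector receives. An unstained cell gives a green signal A, from autofluorescence and instrument noise. An intact stained cell gives A + B, where B is background from staining. A damaged cell gives A + B + D, where D comes from Sytox bound to its DNA.

A threshold T chosen from unstained cells lies above nearly all values of A. Intact cells are therefore misclassified when B pushes A + B past T. Where that happens, healthy cells spill into the double-positive quadrant, and the boundary must be redrawn around the stained live cluster.

Here the two green histograms coincide, even in their tails, so B is negligible. A boundary derived from either tube would fall in the same place, and ordinary quadrants are correct.

She should set them with over 95% of unstained events double-negative, make the routine single-dye spillover check, and calculate:

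Live percentage = 100 × calcein-only events ÷ all bacterial events.

No loading or fixation factor is needed, because calcein enters well and both stains persist in formaldehyde.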